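A mass spectrometrist would naturally assume that dissolving a tissue's supporting sheets with collagenase leaves little collagen IV to detect, since ordinary searches miss the fragments. Yet it remains among the strongest signals, probably because its end domains resist the enzyme.

Likewise, antibodies against a sugar-bearing lipid seem bound to give blank protein blots. In leukaemia extracts, they can reveal many bands, probably because proteins carry similar sugars that withstand electrophoresis and transfer. Both methods need only a small surviving part of what went in.

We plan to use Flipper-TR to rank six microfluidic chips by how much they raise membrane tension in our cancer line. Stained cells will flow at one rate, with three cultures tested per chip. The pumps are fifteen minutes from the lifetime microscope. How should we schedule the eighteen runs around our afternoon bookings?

Any schedule built around rushing live samples assumes that preservation would erase the measurement. That assumption often undervalues the processed sample, whose detectable features may outlast the whole. Fixative here corresponds to digestion or blotting, and lipid packing to the end domains or sugars. Packing, however, also resets by itself in living cells, so the journey could make every chip look gentle.

Flipper-TR lifetime differences can survive fixation of prestained, still-perturbed cells, although the evidence comes from one line. Schedule one culture per day, and fix at the pumps.

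1. Stain live with 1 µM probe for 40 minutes at 37 °C.
2. Within a minute of exit, give each sample 4% paraformaldehyde for 15 minutes, then rinse twice.
3. Identically fix unprocessed cells in full-strength PBS and cells still swollen in half-strength PBS.
4. Stagger runs to equalise the wait before imaging.
5. Rank chips only if the swollen control reads higher. Otherwise, fix sooner.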